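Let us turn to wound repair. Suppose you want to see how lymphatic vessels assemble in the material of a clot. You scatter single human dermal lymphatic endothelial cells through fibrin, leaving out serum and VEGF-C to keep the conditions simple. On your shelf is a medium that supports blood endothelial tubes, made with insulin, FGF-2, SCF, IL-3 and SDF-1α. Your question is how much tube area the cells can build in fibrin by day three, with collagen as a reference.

It is tempting to assume that one endothelial cell is much like another. Yet those five factors leave lymphatic cells mostly as cords with few lumens, and the cords appear to break up with time. You might blame the fibrin when the medium was at fault.

What changes the outcome is opposing regression from the very beginning, with four drugs. Forskolin at 10 µM and IBMX at 100 µM raise cyclic AMP. SB239063 at 10 µM blocks p38. Tubacin at 10 µM blocks HDAC6, which deacetylates tubulin. We suspect that the untreated cells pull too hard and signal their own regression, although that is unproven.

At the bench, have the medium ready first. Take Medium 199, add insulin-containing Reduced Serum Supplement II, then FGF-2 to 50 ng/mL, then SCF, IL-3 and SDF-1α to 40 ng/mL apiece, and finally all four drugs. You need no phorbol ester.

Next, suspend cells from passages 3 to 9 at two million per milliliter. Cast the reference gels in 2.5 mg/mL collagen I, giving them half an hour to polymerize, and cast the fibrin by your usual procedure. Feed the moment the gels have set. For each matrix, keep a few gels on the factors alone. Change the medium at 48 hours, with the same ingredients, and fix at 72.

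Between the second and third days, look for vacuoles inside cells, lumens opening, and branching networks. The drugs promote this in both matrices. Because a cord can pass for a tube from above, stain CD31 and inspect confocal cross-sections. Then measure tube area in preselected fields. If you film from seeding, you can also tell a tube that collapsed from one that never formed.

Remember that this rests largely on one laboratory's pictures and movies. Your own controls must tell you the size of the effect, and survival past day three remains an open question.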